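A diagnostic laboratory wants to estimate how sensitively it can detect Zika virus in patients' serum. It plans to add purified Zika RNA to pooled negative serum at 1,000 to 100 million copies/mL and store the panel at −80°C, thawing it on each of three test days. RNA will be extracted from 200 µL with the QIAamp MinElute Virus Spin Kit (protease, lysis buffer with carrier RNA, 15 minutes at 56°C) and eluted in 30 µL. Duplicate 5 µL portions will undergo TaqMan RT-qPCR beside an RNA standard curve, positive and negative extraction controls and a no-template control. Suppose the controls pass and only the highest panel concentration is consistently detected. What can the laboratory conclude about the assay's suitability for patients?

I'll start with what should reach the reaction. At 1,000 copies/mL, 200 µL holds 200 copies, and 5 µL of a 30 µL eluate carries about 33 at full recovery. A good TaqMan assay should usually detect that. The top concentration supplies about 3.3 million copies per reaction, and the next tenfold step would supply about 330,000. Missing those implies an enormous loss, which ordinary extraction inefficiency or mild inhibition would not explain, particularly with passing controls.

Could freezing and thawing be responsible? Three thaws of serum containing intact virus might cost roughly a cycle or less, enough to lose a borderline sample. I need a loss of about four to five orders of magnitude, so that is far too small, and single-use aliquots would not rescue this panel.

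What matters more is the form of the RNA. In a patient, the genome is sheltered within a capsid and envelope until lysis buffer releases it and inactivates nucleases at the same time. Here, purified RNA goes straight into serum, which is rich in RNases. Most will be cut within seconds to minutes, before the panel even freezes, with further digestion at each thaw. The protease, lysis buffer and carrier RNA arrive too late. A tiny surviving fraction of the largest spike would give just this pattern. The standard curve never meets serum, and a positive extraction control that is protected or added after lysis would pass regardless.

I would conclude that the panel most likely measured destruction of the spike, so the laboratory cannot judge clinical suitability from it or report 100 million copies/mL as the detection limit. It should rebuild the panel with quantified, inactivated whole virus or armoured RNA containing the target, in single-use aliquots. Adding equal amounts of purified RNA to serum before and after the lysis buffer would confirm the cause. It can then find the 95% detection limit using dilutions extending below 1,000 copies/mL and verify performance on positive patient sera.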